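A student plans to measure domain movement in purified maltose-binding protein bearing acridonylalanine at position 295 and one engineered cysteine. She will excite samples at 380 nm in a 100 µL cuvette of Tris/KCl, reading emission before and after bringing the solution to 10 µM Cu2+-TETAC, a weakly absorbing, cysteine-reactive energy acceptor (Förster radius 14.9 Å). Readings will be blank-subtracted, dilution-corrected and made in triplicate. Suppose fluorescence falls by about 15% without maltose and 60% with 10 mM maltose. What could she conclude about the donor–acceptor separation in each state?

Let's start with what turns dimming into distance. If the lost fluorescence reflects energy transfer, we have efficiencies of 0.15 and 0.60, and we can use r = R0 × (1/E − 1)^(1/6). First, though, we should ask whether copper reagent that isn't on the cysteine could cause the dimming.

Could it absorb the light? Even if we allow a generous extinction coefficient of a few hundred per molar per centimetre, 10 µM gives an absorbance of roughly 0.003 over a centimetre, costing under 1% of the signal. Could it quench by collision? We multiply a diffusion-limited rate of about 10^10 per molar per second by a lifetime of roughly 15 ns and by 10 µM, and get about 0.15%. That is a hundredth of even the smaller drop. Binding elsewhere would require an appreciably occupied site close to the fluorophore, which is unlikely with copper held tightly in its chelator at this concentration. A cysteine-free protein would readily confirm that background.

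We should also consider incomplete labelling, since donors without acceptors make distances look longer. An accessible, reduced cysteine should react quickly with excess reagent, so we read at the plateau. If 10% remained unlabelled, our distances would be too long by only about half an ångström, which leaves the comparison intact.

Now we put in the numbers. Without maltose, we get 14.9 × (0.85/0.15)^(1/6), or about 19.9 Å. With maltose, we get 14.9 × (0.40/0.60)^(1/6), or about 13.9 Å. She can conclude that maltose brings the probes roughly 6 Å closer, from about 20 Å to about 14 Å, consistent with the two domains closing around the sugar. These are effective fluorophore-to-copper distances averaged over probe and protein motion, so they need not match backbone separations exactly.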